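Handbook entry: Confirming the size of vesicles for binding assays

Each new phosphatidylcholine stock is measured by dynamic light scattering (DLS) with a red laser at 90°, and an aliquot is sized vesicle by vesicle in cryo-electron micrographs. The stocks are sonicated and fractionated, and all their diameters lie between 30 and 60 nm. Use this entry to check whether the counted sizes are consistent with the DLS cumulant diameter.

1. Check the size range. Intensity conversion can make tracking data look falsely uniform when vesicles straddle the thin-shell weight's peak, near 225 nm with these optics. At 30–60 nm the weight rises steadily, so convert as usual.
2. Weight each count as wᵢ = Nᵢdᵢ⁴[sin(qdᵢ/2)/(qdᵢ/2)]², using mid-bilayer diameter dᵢ and scattering vector q, because larger shells scatter more.
3. Compare Σwᵢ/Σ(wᵢ/hᵢ), where hᵢ is outer diameter, with the cumulant diameter, because DLS averages diffusion coefficients. Allow a small offset for hydration.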